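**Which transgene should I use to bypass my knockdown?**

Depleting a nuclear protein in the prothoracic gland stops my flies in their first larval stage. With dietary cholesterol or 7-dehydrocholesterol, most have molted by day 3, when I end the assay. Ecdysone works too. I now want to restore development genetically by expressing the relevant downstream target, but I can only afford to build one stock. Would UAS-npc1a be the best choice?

Most people would try npc1a first, reasoning that a response to cholesterol implies a shortage of it. Your assay ends too soon to support that choice. Knockdown glands retain some activity, and additional substrate can buy one molt even when the entire enzyme series is underexpressed. In that case, restoring a transporter is unlikely to help much. Do the following before building anything.

1. Repeat the feeding with knockdown and control larvae on vehicle, both sterols, ecdysone and 20-hydroxyecdysone. Add 5β-ketodiol and 5β-ketotriol if you can get them.
2. Include npc1a RNAi to show what a real supply defect looks like, starting with 40 µg of cholesterol per ml of food.
3. Most importantly, continue to day 5 at 25°C and record all three instars and body size. Follow the cholesterol groups to see whether they complete development.
4. Express each precursor's L3 fraction as (precursor − vehicle)/(ecdysone − vehicle). One means that it matches ecdysone. Judge differences against your replicates, as no threshold is established, and troubleshoot first if ecdysone rarely produces L3s.
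5. Let the profile guide the construct. Essentially normal development on cholesterol justifies a transport candidate. A leap from poor to full rescue favors an enzyme in that interval, though earlier steps may also be impaired. Progressive improvement suggests that several enzymes are low and no single one will suffice. Without the late intermediates, full rescue by hormone alone leaves those last two possibilities open.
6. Measure nvd, spok, sro, phm, dib and sad transcripts in dissected ring glands, since a small gland can lower whole-body readings. Temperature-sensitive Gal80 lets you postpone RNAi until L2 and collect L3 glands.

The expression check matters because these profiles come from only a few knockdowns, and dose or stability can shape them. Commit to a stock once feeding and expression agree.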